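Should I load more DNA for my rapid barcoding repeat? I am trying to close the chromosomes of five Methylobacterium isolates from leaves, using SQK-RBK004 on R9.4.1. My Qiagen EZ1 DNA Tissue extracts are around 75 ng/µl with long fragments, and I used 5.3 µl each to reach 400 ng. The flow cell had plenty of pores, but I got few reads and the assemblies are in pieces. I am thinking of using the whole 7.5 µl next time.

Go down to 2 µl, and fill the remaining 5.5 µl with nuclease-free water. When good EZ1 DNA sequences poorly, the liquid it is dissolved in is the first suspect. That buffer has been reported to interfere with rapid library preparation at over 2 µl per reaction, possibly because it contains sodium azide. You were already well past that, and 7.5 µl would add still more.

Your input drops to 150 ng, which looks low beside the protocol, but something like 125 ng can be enough to close a chromosome. You therefore shouldn't need to clean these samples. Save that for much weaker extracts, which you can bind to 1× AMPure beads, elute in about 20 µl of water and quantify afresh.

Neither the strength nor the cause of the inhibition is settled, so use the repeat to test it. Run one isolate at 2, 4 and 5.3 µl, plus a bead-cleaned version, each with a different barcode, and compare yields. Collect 50× or more per genome. If Flye still leaves gaps, try a second assembler, bearing in mind that long repeats can defeat even a good library.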